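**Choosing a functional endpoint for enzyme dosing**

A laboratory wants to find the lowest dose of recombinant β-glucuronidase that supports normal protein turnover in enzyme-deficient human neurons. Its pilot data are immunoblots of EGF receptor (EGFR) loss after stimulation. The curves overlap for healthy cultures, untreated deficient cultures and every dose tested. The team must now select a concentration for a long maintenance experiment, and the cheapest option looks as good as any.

First find a receptor that the untreated neurons fail to degrade. An endpoint that is already normal cannot rank doses. Storage disease can spare EGFR while blocking loss of the raft-dependent coxsackievirus and adenovirus receptor (CAR), so enzyme may be correcting something these blots never measured.

Test both receptors in differentiated cultures, since progenitors may show no defect. Apply EGF or recombinant canine adenovirus type 2 fiber knob, which triggers CAR uptake, to separate wells at 200 ng/mL for 15 minutes at 4°C. Chase without ligand at 37°C, initially for up to 24 hours for EGFR and 2 hours for CAR. Adjust conditions until healthy neurons lose roughly half their CAR or more. Express each actin-normalized band as a percentage of its baseline.

If deficient neurons retain CAR, repeat the enzyme titration and choose the lowest dose that reproducibly restores its loss. This endpoint has limited support, so verify it in your own line. If neither receptor distinguishes deficient from healthy cells, base the dose on another readout, such as elevated LC3-II.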